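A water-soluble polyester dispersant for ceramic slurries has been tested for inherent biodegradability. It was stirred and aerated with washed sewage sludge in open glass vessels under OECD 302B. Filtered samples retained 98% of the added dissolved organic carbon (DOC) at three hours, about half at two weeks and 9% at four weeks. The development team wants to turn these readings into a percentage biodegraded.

Measure oxygen uptake alongside DOC in the same sealed bottles before quoting any percentage biodegraded. The reason follows from how each signal arises.

A filtrate loses carbon through respiration, growth and attachment to surfaces. The three-hour reading tests attachment of the intact polyester only. Once chains are cleaved, their fragments may attach too, so identical DOC curves can reflect very different amounts of respiration.

Of these routes, attachment uses no oxygen. With sodium hydroxide absorbing CO₂, the pressure drop reflects oxygen consumed. The gas law gives moles as ΔPV/(RT), and therefore:

O₂ (g) = 32ΔPV/(8.314T),

with ΔP in pascals, headspace V in cubic metres and T in kelvin. Sludge also respires unfed, so:

Biodegradation (%) = 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose.

Keep inherent-test loading: 100–500 mg/L solids, at 2.5–4 mg per mg test carbon, for 28 days with ample headspace oxygen.

Growth normally leaves the oxygen figure some 10–20 points below DOC removal. A much wider gap, with oxygen under 60%, suggests removal without mineralization. Evidence for this effect is limited, so no general correction factor can replace the paired measurement.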